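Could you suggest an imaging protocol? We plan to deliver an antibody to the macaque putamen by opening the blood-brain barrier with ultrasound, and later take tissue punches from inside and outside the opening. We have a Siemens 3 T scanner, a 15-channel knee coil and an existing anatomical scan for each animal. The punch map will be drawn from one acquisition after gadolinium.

You will be locating escaped tracer while much of the dose is still in transit. In any such measurement, the detector responds to the label on both sides of the vessel wall. It also records the tissue's own pattern of light and dark, which can swamp a small leak. Removing either source of confusion leaves the other.

For you, MPRAGE's strong gray-white contrast could conceal patches of open putamen, so some "outside" punches would really be inside. FLASH evens out the tissue but keeps vessels bright, so some "inside" punches could come from intact brain. Either mistake would narrow the measured difference in antibody content and make delivery look poorer than it is.

Use T1-SPACE, Siemens' T1-weighted 3D variable-flip-angle turbo spin echo. Besides avoiding MPRAGE's strong tissue contrast, it suppresses flowing blood while stationary gadolinium remains visible. Set TR to 700 ms and TE to about 6.4 ms, with 0.5 mm isotropic voxels, and take the echo train from the vendor's T1 preset. Give 0.1 mmol/kg and register the result to your anatomy.

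Experience elsewhere is mixed, so pilot it against a gradient echo scan, swapping which runs first. Slow veins and choroid plexus can still be bright, so inspect each focus in three planes before assigning it a punch.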